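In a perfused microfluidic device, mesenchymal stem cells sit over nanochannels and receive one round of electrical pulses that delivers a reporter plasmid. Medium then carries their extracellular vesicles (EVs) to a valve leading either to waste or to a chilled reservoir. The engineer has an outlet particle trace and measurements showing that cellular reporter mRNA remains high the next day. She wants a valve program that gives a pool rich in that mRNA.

Write the particle release rate as r(t) and the copies per newly released particle as L(t). The reservoir accumulates ∫rL dt copies among ∫r dt particles, so its loading is the ratio of those integrals. That ratio falls whenever incoming L is below the pool's average.

The particle trace supplies only r, and cellular expression cannot substitute for L. Following nanoelectroporation, vesicle mRNA can be highest around 8 hours, together with cellular mRNA, and already be dropping when r peaks around 12. Waiting for peak secretion thus wastes rich material, while collecting as long as expression lasts dilutes it.

L must therefore be measured. Take consecutive 4-hour fractions over hours 0–32, correcting for tubing transit, and run unpulsed and buffer-only devices too. After size exclusion, determine particles N and copies M, using DNase, synthetic RNA standards and reactions without reverse transcriptase. The integrals become ΣM and ΣN.

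Open the reservoir from the start, and switch to waste when ΣM flattens while ΣM/ΣN sinks. Sixteen hours is only a provisional setting, because these kinetics have been little tested across instruments.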